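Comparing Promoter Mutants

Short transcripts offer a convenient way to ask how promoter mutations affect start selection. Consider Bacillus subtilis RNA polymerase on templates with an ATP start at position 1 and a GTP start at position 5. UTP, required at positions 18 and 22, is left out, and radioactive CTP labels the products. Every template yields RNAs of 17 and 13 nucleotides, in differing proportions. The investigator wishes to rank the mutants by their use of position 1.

Ranking by the 17-mer would rank upper limits. Nucleotide deprivation seldom stops every polymerase, since impurities and misincorporation let some continue. Here, a transcript from position 5 that reaches the second stop also measures 17 nucleotides, and such transcripts could make up the entire band.

The remedy is to identify the 5′ end. Each template is transcribed again under the same conditions with [γ-32P]GTP, which labels only chains initiated downstream. Phosphatase is avoided, and an inactive-enzyme sample checks for label transfer by kinases. The resulting ratio of 17-mer to 13-mer is r. No general value can be assumed for it.

In the CTP-labeled sample, let S be the short band's intensity per labeled phosphate and L the long band's intensity. Downstream output is D = S(1 + r), and upstream output is U = (L − rSn)/m, where n and m are the labeled phosphate counts of the downstream and upstream 17-mers. Mutants are then ranked by U/(U + D), which holds when both starts recycle similarly and the second stop leaks negligibly.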